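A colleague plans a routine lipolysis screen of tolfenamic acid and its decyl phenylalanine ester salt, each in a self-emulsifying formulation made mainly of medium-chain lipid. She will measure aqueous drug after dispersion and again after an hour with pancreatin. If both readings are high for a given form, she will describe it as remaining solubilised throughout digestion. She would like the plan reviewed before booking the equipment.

The word "throughout" needs more than those two readings. In a lipid-rich, medium-chain formulation, both forms leave the aqueous phase within minutes of enzyme addition, entering a dense oil and partly precipitating. With the salt, most of the drug is back by an hour, so her plan could award it a description that is wrong. Any recovery of the free acid is smaller, and the evidence for it is mixed.

She should add 5- and 15-minute samples and replicate the runs. Each aliquot needs lipase inhibitor immediately, followed by the same spin; 9,800 g for 15 minutes at 37 °C works. The dense oil sits just above the pellet and must stay out of the aqueous sample. Once concentrations are corrected for dilution, an early result clearly beneath both the starting and final results shows a dip that the original schedule would miss.

For later screens, she can try a single early sample at about 5 minutes, shifting it if her profiles call for that. Book the equipment with the early samples included.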